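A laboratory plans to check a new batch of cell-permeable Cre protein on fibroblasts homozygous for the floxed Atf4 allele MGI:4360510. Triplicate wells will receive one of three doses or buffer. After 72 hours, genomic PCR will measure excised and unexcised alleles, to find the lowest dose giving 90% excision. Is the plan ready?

The only reference is a cell that has already been engineered. Such a reference conceals an effect when it has itself undergone some of the change being measured. This Atf4 allele has been found to do that to protein measurements: its cassette disrupts the first splice donor, so homozygotes lack ATF4 even without Cre. A study of gene function would first need junction sequencing and a comparison of induced protein with wild types.

Here, however, the measurement is of DNA. The fibroblasts may well lack ATF4, but faulty splicing doesn't excise anything from the chromosome, so the buffer wells remain a true zero. The plan is ready. Run it as written, calculate the excised fraction in each well, and choose the lowest dose reaching 90%.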